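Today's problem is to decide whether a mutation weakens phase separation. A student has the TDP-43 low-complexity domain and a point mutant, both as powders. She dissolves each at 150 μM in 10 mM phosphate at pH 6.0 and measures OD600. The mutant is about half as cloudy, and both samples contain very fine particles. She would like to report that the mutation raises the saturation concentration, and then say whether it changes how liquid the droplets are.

Readings like hers arise from light scattered by droplets, and they depend on both how many there are and how big they have grown. At equilibrium, adding protein adds dense phase. But a sticky domain dissolved at high concentration can get stuck as tiny droplets, and turbidity can actually fall as protein rises. Her mutant might condense less readily, or it might be stickier and stall sooner. Those opposite stories can give the same reading.

What she needs most is to go down in concentration. Have her dilute each sample twofold with the same buffer and watch for several minutes. If it clouds up and the droplets enlarge, its low reading was no sign of being near saturation. Fusion may need further dilution.

Then she should find, for each protein, the lowest concentration at which the microscope shows droplets. Those onsets, refined with closer spacing, address her first claim. From there she doubles upward, matching final pH because leftover purification acid comes with the powder, and imaging everything at one age. She scores diameter and the share of contacts that merge. For the unmutated domain in this buffer, around 40 μM is a sensible first guess. The mutant's window may lie elsewhere, so she should compare fusion across both series, ideally at a concentration where both fuse.

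If additives are acceptable, she can also try 20 ng/μL yeast RNA with 100 μM protein. That can restore fusion with little change in cloudiness, although she would then be comparing protein–RNA droplets.

Are the fine particles aggregates? Before saying so, she should check their response to dilution and follow thioflavin T fluorescence, making her movies during the lag phase. Droplets can stop fusing long before that signal climbs.

Bear in mind that this guidance has a narrow, largely qualitative basis. Overly strong helix contacts are an unproven explanation, and pH drift may contribute. Her own matched series is the test.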